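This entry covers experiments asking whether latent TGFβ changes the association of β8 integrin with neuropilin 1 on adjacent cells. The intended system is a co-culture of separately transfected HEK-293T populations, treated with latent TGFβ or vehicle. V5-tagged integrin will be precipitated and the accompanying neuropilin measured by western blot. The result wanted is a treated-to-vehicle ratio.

A ratio needs a measurable baseline. Cells overexpressing the integrin alone recover no detectable neighbouring NRP1, whereas cells also given rat Nrp1 do recover it. Using only the first design could yield two blank lanes and a mistaken verdict of no effect. The difference has been seen only on unquantified blots of this pair, so establish it in your own cultures first.

1. Prepare integrin-only cells and integrin-plus-rat-Nrp1 cells. Separately transfect neighbours with human NRP1. Running both mixes shows whether the added Nrp1 is needed.

2. Trypsinize and mix after 24 hours, then co-culture for 48 hours. Give matched dishes latent TGFβ or vehicle on the same schedule.

3. Precipitate V5 and blot with a human-specific NRP1 antibody. Confirm that it detects human NRP1 but gives no band in lysate containing only the rat version, since only the neighbours' protein answers the question.

4. Mix each integrin population with empty-vector neighbours and precipitate. A band means the antibody sees something other than the neighbours' transfected protein.

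5. Lyse each integrin population and the NRP1 cells separately, combine the lysates and precipitate. A band here, with step 4 clean, shows association after lysis. Run both controls with and without treatment.

6. Divide each NRP1 signal by the integrin recovered, so that uneven precipitation does not resemble a treatment effect. Then divide treated by vehicle values across independent cultures.

If the integrin-only mix gives a band that its controls lack, use it. If a control rivals the co-culture signal, make no intercellular claim. If neither mix gives a band, report no complex detected under these conditions and calculate no ratio. If only the mix with rat Nrp1 is positive and controls are clean, measure the TGFβ effect there, stating that the signal depends on Nrp1 in the integrin cells and that protein or plasmid transfer remains possible.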